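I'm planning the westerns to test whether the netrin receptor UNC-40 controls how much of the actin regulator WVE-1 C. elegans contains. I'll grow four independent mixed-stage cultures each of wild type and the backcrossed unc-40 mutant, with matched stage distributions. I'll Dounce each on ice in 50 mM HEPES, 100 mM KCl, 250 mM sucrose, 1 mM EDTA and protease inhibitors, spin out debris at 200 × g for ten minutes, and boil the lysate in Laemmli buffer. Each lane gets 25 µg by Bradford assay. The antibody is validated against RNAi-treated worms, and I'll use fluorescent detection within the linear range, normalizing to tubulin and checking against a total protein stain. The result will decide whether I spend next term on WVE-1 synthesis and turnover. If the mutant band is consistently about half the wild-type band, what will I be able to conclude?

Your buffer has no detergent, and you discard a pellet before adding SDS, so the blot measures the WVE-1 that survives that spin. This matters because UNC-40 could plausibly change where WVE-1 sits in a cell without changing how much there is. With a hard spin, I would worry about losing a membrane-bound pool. Is 200 × g gentle enough to escape that worry? Small vesicles will stay suspended, but a Dounce does not reduce a worm entirely to small vesicles. It also leaves nuclei, large sheets of membrane and pieces of cortex attached to cuticle, and these can sediment with their bound proteins. WVE-1 works at membranes and the actin cortex, so a sizeable share could go down with them, and that share could depend on UNC-40.

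Suppose the wild type loses a fifth to the pellet and the mutant loses three fifths. Identical totals would then give you exactly a halved band. The bias would repeat in all four cultures, and neither tubulin nor total protein need change.

You could therefore conclude only that the mutant supernatant holds less WVE-1. Take an aliquot of each homogenate before the spin, boil it in SDS sample buffer, and blot it beside the cleared lysate. Spend next term on synthesis and turnover only if the uncleared samples also show the decrease. If they do not, study where the protein goes.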